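If a stain works beautifully on one sample, what does a blank on another tell you? An antibody readily detects the protein LRRK2 in human immune cells by flow cytometry, yet normal mouse cells can look just like cells lacking the gene. Mice do make the protein, but probably too little to clear the background. Success on a rich target has told us nothing about a poor one.

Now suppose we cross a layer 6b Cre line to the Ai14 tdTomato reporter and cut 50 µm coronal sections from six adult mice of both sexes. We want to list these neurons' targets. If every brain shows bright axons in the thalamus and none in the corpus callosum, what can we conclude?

Again we are asking a strong signal to vouch for a blank, although anything below the detection limit looks like zero. The thalamic bundle is our human cell, and scattered callosal axons are our mouse cells. In layer 6b, Ai14 can miss the crossing pathway entirely, probably because it labels thin axons too weakly. We would strike a real target off the list, and six brains would simply repeat the error.

Anatomy adds a difficulty of its own. The reporter colors both hemispheres, so arriving branches hide among local ones.

A visible tract is therefore no sensitivity control for an empty one, and so far we can say only that no callosal axons were detected. To go further, inject a strong Cre-dependent GFP virus into one hemisphere, starting with 200 nL and including large injections. Wait three to four weeks, then search serial sections through both the callosum and the opposite cortex.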